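Reading quickly, I'd have taken every CD4-positive lymphocyte in rat spleen for a T cell. In fact, most marginal zone B cells carry it too, unlike those of mice. Removing cells by CD4 would be expected to throw many of them away.

Likewise, in inflamed canine mast cell tumours, Ki-67 staining appears in supporting and inflammatory cells, so automated scoring can overstate tumour proliferation. Both labels lose their exclusivity in different company.

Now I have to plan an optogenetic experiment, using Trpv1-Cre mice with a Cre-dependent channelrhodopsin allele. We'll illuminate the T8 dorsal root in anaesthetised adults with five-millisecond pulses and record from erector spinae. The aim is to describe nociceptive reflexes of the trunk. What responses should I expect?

Cre decides who responds to light, as those antibodies decide who gets counted. Any unintended neurons would fire too, and I'd call their output nociceptive. I suspect an early, stretch-reflex-like component, though anatomy alone can't guarantee one.

The reason is that embryonic Trpv1 expression causes recombination in back-muscle proprioceptors, which contact median motor column neurons. Proprioceptors vary molecularly with their muscle, so clean-looking limb or lumbar tissue can't exclude this. Nor can adult TRPV1 staining, since the label records history.

I'll look for the opsin in parvalbumin- and Runx3-positive neurons at T6–T9, in erector spinae spindles, and in VGLUT1 boutons on median column motor neurons, with limb counterparts for comparison. If it's there, I'll describe the stimulus as mixed.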